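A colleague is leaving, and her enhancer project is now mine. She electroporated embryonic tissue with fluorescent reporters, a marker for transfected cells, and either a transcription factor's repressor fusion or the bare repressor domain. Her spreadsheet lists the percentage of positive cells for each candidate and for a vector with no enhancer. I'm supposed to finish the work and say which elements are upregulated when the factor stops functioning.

What would an enhancer with no connection to this factor look like in her spreadsheet? I can't tell, and everything depends on it. These fusions can produce a general increase over the bare domain, so a convincing p-value could belong to a bystander. Her empty vector measures leakiness, but may be too silent to register that increase.

I therefore need new electroporations, with the candidates running beside an enhancer active in an unrelated cell type of the same tissue. I'll choose one outside the factor's control, in cells also outside its control, match the backbone, and confirm that I can count its signal. It gets both effectors too.

Each reporter's fold change is its mean positive percentage among transfected cells with fusion, over that with bare domain. I'll divide candidate fold change by reference fold change, and accept significant increases only where the quotient clearly tops 1 in two independent runs. The rest remain indistinguishable from background.

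A general doubling to quadrupling wouldn't surprise me, but that estimate is too poorly established to replace measuring it.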